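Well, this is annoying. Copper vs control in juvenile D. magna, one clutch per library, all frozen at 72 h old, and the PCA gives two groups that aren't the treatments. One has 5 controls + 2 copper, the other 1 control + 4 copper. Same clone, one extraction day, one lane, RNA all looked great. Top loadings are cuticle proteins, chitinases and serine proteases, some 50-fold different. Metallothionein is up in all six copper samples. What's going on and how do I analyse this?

That is almost certainly moult stage. Even clutches of identical age can differ in phase, swinging cuticle genes, chitinases and proteases enormously. Metallothionein shows that the exposure worked. To confirm, colour the PCA by chitin synthase 1 (kkv) and neverland1 (nvd1), which should both be high in premoult.

Both clusters contain both treatments, so start with all twelve libraries and fit ~ cluster + phase + treatment in DESeq2, where phase is the first principal component of the markers' variance-stabilised counts. Scores must overlap between treatments to separate copper from phase. Trust effects that hold within the 5 + 2 cluster, since the other has a single control.

The uneven split could easily be chance, but copper can delay moulting, and adjustment would hide that effect. Report both adjusted and unadjusted results, keeping cuticle genes without calling them direct copper targets.

Next time, split each clutch across treatments, record shed carapaces, freeze at a fixed interval early after the same moult, and recheck the markers.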